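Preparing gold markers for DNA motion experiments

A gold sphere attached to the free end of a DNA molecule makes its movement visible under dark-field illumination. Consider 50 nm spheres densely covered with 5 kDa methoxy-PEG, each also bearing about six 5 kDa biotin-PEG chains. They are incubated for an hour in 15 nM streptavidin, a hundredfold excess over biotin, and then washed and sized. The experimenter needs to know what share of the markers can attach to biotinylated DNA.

The customary calculation counts every biotin as filled because affinity is high and protein is plentiful, but it ignores access. Neighbouring chains of equal length bury the biotin and can lower its association constant to around 10²–10³ M⁻¹s⁻¹. Occupancy follows f = 1 − exp(−kCt), so at concentration C = 15 nM and time t = 3,600 s, about 5% of sites or fewer fill. Most markers stay empty, however good their size distribution.

The remedy is a 3 kDa background beneath the 5 kDa tether. Where lengths must match, begin with micromolar streptavidin.

To verify loading, add particles slowly to stirred protein across a tenfold concentration series. Wash, equalise particle concentrations, and record initial capture on a biotin surface, well below the transport limit. Subtract a blocked control. Protruding-biotin particles at their concentration plateau serve as the reference. Mean loading is m = N × (rate/reference rate), with N at most six, and the active share is 1 − exp(−m).

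This treatment assumes that capture scales with protein count. Its rate constants have a narrow experimental basis, so titrate each new coating.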